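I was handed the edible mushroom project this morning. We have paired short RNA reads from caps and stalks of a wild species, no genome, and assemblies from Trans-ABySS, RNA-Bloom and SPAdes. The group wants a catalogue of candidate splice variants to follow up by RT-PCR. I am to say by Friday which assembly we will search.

I could just sort by RSEM-EVAL, since I want completeness. But that nearly amounts to choosing Trans-ABySS or RNA-Bloom in advance. Its size penalty won't reliably stop surplus copies or false joins, and I could mistake either for splice variants. TransRate alone would push me toward a lean assembly, possibly with its genes in pieces. Other groups don't always find the two opposed, so I need to see what happens here.

I'll cut all three at 200 bases and score them both ways with one read set. For recovery, I'll tally complete BUSCOs and known proteins covered almost end to end by one contig, because pooling contigs would hide breaks. For redundancy, I'll compare duplicated BUSCOs and uncovered bases.

Real isoforms add duplication, so I'll accept more of it if whole genes come with it. If only very bloated candidates are complete enough, I'll cluster cautiously and reevaluate, checking that complete genes remain. A worse RSEM-EVAL afterward won't by itself disqualify the result. Friday's note will give both scores and my compromise.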